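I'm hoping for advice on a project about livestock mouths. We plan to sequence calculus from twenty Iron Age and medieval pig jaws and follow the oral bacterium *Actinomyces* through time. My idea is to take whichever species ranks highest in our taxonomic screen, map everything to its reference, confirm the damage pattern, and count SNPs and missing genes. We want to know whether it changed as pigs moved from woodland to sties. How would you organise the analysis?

Establish which species each jaw contains before counting any SNPs or missing genes. In ancient calculus, other Tannerella species map to *Tannerella forsythia*, so coverage and damage do not prove identity. A single reference likely makes such species differences look like evolution. It is an open question how far this extends to other oral genera, so test it in your pigs.

1. Assemble each sample de novo. Cluster the genomes with references from across *Actinomyces* and its close relatives at 95% average nucleotide identity, and build a phylogeny. Look for clusters that match clades and do not follow completeness or contamination. Several oral genera need a cutoff of 93–95% to avoid splitting one species, so examine that range. Don't trust a cluster consisting of one poor genome.

2. Map every sample twice, including those that fail to assemble. Use your chosen reference alone first, then put it in one index with its relatives and your new genomes so that they compete for reads. Compare read destinations and mismatch rates, leaving out damage. Give this step the most attention, because assembling one species from a jaw does not exclude a second.

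3. If a substantial share moves and mismatches drop, take representatives of every species cluster from a collection that includes oral metagenome-assembled genomes. Map competitively against them all, flag mixed samples, and make a separate SNP alignment for each species. I can't tell you how completely this repairs the assignments, so see whether your conclusion holds without the mixed samples.

4. Map short reads to each gene that seems absent, because assembly may miss repetitive genes. A hit could belong to another species in the same mouth. Look at GC content as well, since AT-rich ancient DNA can be lost to both assembly and mapping.

Where nearly all reads stay put with few mismatches, use your original reference. Where many move or the genomes cluster elsewhere, split the data by species and compare woodland and sty pigs within each one.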